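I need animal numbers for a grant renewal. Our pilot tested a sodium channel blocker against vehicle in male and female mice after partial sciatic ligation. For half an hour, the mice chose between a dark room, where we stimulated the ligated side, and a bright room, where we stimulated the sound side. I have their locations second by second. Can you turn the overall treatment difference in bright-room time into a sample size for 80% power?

First find out whether your pilot measured avoidance in both sexes. Females sometimes fail to learn it where males succeed, and overall bright-room time can conceal that. Averaging in a sex with no effect halves the difference and roughly quadruples the calculated sample size.

For each mouse, subtract percent time in light during minutes 0–5 from that during minutes 25–30. Plot the intervening bins too. Separately by sex, confirm that vehicle mice prefer darkness but increasingly leave it, using the mean change, its confidence interval and the number rising.

Where they do, use approximately n = 16 × (SD/d)² per group for a two-sided 5% test. SD is the standard deviation of the changes, and d is the smallest drug-vehicle difference worth detecting. Pool only if both sexes pass and look alike.

A failing sex has an inconclusive drug result, and extra mice will not create avoidance. Budget a pilot of stronger stimulation for it, including sham and unstimulated animals. Evidence on this failure and its remedies is slim, so test before committing.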